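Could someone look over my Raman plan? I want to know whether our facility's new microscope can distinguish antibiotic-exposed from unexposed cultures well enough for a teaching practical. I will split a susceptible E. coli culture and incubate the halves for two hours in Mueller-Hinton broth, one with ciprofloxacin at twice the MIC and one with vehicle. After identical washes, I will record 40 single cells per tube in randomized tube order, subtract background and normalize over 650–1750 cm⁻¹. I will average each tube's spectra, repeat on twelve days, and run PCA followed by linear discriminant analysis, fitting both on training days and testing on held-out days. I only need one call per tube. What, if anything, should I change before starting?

The practical needs one call per tube, so I first ask whether two hours at twice the MIC should change the average cell. Ciprofloxacin traps topoisomerases on DNA, provoking the SOS response and filamentation. Two hours covers several normal generations, which should allow the balance of nucleic acid and protein to shift. The chosen spectral range includes the main bands of both.

Cells will respond unevenly, but averaging 40 should suppress that variation along with measurement noise. Losing single-cell detail costs nothing when the tube is the thing being classified.

I next wonder whether the classifier could succeed for an irrelevant reason. Residual drug is unlikely to be visible, since a susceptible strain needs only a tiny concentration and the cells are washed. Identical washes also limit differences in broth carryover. Splitting one culture balances each day's biology, and randomizing tube order keeps instrument drift from consistently following treatment. Filaments may fill the focus differently, and controls will grow denser, but normalization removes most overall intensity differences. What remains is a consequence of exposure, which is legitimate for this demonstration even if it is not specific to ciprofloxacin.

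The most serious analytical danger would be letting test information into training. Fitting both PCA and the discriminant on training days alone prevents that, and holding out whole days resembles what students will face with a fresh culture. Twenty-four averaged spectra will give only a rough accuracy estimate, but a teaching practical needs a large, repeatable effect, and twelve pairs should reveal one.

I would start with the plan as written. My only precaution is to fix a small number of principal components beforehand, say three, so that the held-out results do not influence that choice. I am confident the design gives a fair test of the microscope, and I think useful separation is likely, though that remains an expectation until the held-out days are scored.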